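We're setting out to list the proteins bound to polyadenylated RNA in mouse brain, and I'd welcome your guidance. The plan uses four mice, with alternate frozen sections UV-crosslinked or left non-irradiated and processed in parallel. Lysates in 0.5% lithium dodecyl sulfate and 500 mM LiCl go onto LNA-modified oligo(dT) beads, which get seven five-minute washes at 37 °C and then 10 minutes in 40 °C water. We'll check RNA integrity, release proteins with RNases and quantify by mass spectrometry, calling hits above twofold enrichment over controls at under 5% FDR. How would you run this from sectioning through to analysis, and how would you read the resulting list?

If I imagine this list proving wrong despite good controls, my first suspect is abundant protein, such as tubulin or myelin protein, surviving the washes. But ordinary carry-over occurs in both arms. To become a hit, a protein would have to be recovered over twice as well after UV, despite detergent, high salt and seven washes, and then appear in an RNase eluate. Since UV makes protein–protein crosslinks inefficiently, I expect few such cases. Abundance will influence which binders are detected, but should not create the enrichment.

What the control cannot see is protein truly crosslinked to the wrong RNA, chiefly residual rRNA. The LNA probe holds poly(A) through the warm water step while weaker hybrids are shed, so I expect this to affect some assignments, especially ribosomal proteins, without undermining the list. A profile of the captured RNA would show its extent.

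I would therefore run it as planned. I would cut flash-frozen brain at roughly 30 µm, alternate sections between arms, and irradiate over dry-ice-cooled metal at 254 nm, starting around 1 J/cm². I would scrape directly into lysis buffer, shear, clear and capture from matched inputs. After the washes and pre-elution, I would heat-elute a small bead aliquot to check RNA yield, integrity and rRNA content, then treat the rest with RNase A/T1. I would analyse equal fractions of the eluates, paired by mouse, without equalising total protein or median intensity between arms, since that would erase real enrichment. Proteins consistently found only after UV should be retained as candidates.

I would read the hits as proteins directly contacting RNA in the brain's poly(A)-enriched fraction, expecting poly(A)-binding proteins, hnRNPs and ELAV-like proteins to be prominent. Enrichment does not measure affinity or occupancy, and absence does not exclude a scarce or poorly crosslinking binder.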